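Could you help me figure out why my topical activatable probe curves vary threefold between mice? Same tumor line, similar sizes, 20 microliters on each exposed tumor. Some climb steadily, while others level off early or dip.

Most likely the drop isn't staying put. Twenty microliters can run off, pool or dry on a curved tumor, and blood or exudate can dilute or mask it. Cleaved probe should accumulate, so dips particularly suggest loss of probe or light.

Replay your images with a larger region of interest. If that removes the dip, the probe is spreading. Otherwise, look for drying, bleeding or movement.

Next time, stop any bleeding, blot gently, and apply the probe inside a level silicone ring under a coverslip. Keep the mouse at 37 degrees, include a fluorescent reference, and compare background-subtracted initial slopes.

Intact probe also glows, so pooling can mimic activation. If your imager is spectral, compare freshly applied probe on skin with peak activation on tumor, subtracting autofluorescence from both. If the spectral shapes differ reproducibly, unmix them separately and plot only the activated component.

If the spread persists, mix in an always-on dye of another color and use the ratio. Variation surviving that may be biological, which inhibitor pretreatment can help confirm.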